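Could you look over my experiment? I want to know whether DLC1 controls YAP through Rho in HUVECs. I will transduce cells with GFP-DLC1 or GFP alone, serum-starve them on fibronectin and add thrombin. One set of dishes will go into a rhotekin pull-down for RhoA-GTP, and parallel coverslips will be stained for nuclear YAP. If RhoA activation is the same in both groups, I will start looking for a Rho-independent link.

Measure Rho in living, GFP-positive cells before choosing that direction. In HUVECs, excess DLC1 blocks thrombin-induced Rho activation at the basal membrane, yet whole-culture pull-downs still show efficient RhoA activation. Thrombin also still sends YAP into the nucleus, so both your readouts can hide the block.

Express a little of the active-Rho sensor dT-2xrGBD in control, wild-type DLC1 and GAP-dead R677E cells. Using total internal reflection fluorescence (TIRF), record every 10 seconds from 3 minutes before thrombin until 12 minutes afterwards. Track each footprint, divide its signal by its own baseline, and compare groups at 2 minutes. Include vehicle and an inert membrane marker. Expect controls to rise by about half and wild-type DLC1 cells to stay flat.

DLC1 probably acts locally, although poorly expressing neighbours could be supplying the lysate signal. To describe the block as basal-specific, you would need the disagreement to survive sorting, plus confocal evidence of recruitment at other membranes.

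Keep Rho among your candidate links to YAP, and book the microscope before starting the wider search.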